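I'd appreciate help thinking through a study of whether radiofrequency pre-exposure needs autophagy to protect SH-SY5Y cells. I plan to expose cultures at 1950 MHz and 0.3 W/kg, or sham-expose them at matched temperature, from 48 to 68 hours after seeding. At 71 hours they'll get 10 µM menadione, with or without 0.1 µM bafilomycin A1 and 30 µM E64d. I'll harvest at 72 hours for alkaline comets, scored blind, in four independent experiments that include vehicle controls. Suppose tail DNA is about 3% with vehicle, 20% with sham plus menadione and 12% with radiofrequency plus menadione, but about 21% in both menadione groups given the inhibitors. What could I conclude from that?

I start with the size of the protection: menadione adds 17 points of tail DNA after sham exposure and 9 after radiofrequency, and that 8-point gap vanishes with the inhibitors.

Could the inhibitors simply break DNA themselves? They would need to add about 9 points to the radiofrequency group, yet they add only about 1 to the sham group. A ceiling could hide that, but 21% is well below comet saturation, and one hour at these doses is unlikely to cause much breakage. An inhibitor-only sample would confirm this, but I don't see toxicity explaining the pattern.

I also wonder about specificity. Bafilomycin blocks acidification and E64d inhibits cysteine proteases, so they affect lysosomal functions beyond autophagy. That limits how precisely I can name the pathway without undermining the loss of protection.

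Provided the exposure-by-inhibitor interaction holds across the four experiments, I would conclude that radiofrequency pre-exposure reduces menadione-induced DNA damage and that this protection needs inhibitor-sensitive lysosomal activity during the challenge, supporting a requirement for autophagy. ATG5 or ATG7 depletion would make that assignment firmer. Because the inhibitors arrive after exposure, the result doesn't show whether radiofrequency itself induces autophagy.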